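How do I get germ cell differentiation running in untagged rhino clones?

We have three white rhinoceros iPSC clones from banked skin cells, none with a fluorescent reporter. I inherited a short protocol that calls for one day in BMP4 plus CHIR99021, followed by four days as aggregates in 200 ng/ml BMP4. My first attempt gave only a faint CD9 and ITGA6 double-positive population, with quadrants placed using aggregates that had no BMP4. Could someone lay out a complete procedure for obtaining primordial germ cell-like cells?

Start by promoting your BMP4-free aggregates to a possible production condition. Once cells have had BMP4 and CHIR99021, a second helping of BMP4 can inhibit germ cell formation in certain lines. You may have drawn your quadrants to exclude exactly the cells you want. Here is how I would proceed.

First, plate each clone on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Stop at 24 hours and leave out activin A.

Next, prepare Advanced RPMI 1640 containing GlutaMAX, nonessential amino acids and 10% knockout serum replacement. It also needs SCF at 100 ng/ml, EGF at 50 ng/ml, LIF at 10 ng/ml, IWR1 at 2.5 µM, and Y-27632, forskolin and bpV(HOpic) at 10 µM each.

Make aggregates of 6,000 cells with BMP4 at 0, 12.5, 50 and 200 ng/ml, replicating zero as thoroughly as the rest. Do not count on a peak in the middle, because the response may run downhill from the start.

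On day 4, place your quadrants using undifferentiated cells and fluorescence-minus-one controls, then sort CD9 and ITGA6 double positives from each dose. Stain what you collect, since perhaps only a quarter to a half will be germ cell-like. Look for SOX17, TFAP2C and POU5F1 with diminished SOX2, and check NANOS3 expression too.

Rank the doses by percentage and by yield, meaning positive fraction multiplied by live cells per aggregate. Allow for the purity you find by staining.

If everything remains poor, leave out one ingredient at a time before raising concentrations. Retest the additives at the BMP4 dose you select. IWR1 and forskolin are more likely to be needed than bpV.

There is little evidence on how widely omission helps, so let each clone have its own repeated titration. A win for zero leaves the requirement for BMP signaling intact, and correct markers do not prove that the cells can become eggs or sperm.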